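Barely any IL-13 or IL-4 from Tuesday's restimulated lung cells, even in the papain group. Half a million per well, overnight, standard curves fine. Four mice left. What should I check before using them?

My first suspect is the restimulation, so check what went into Tuesday's wells. A short papain course mainly activates ILC2s, which don't respond to antigen or anti-CD3/CD28 and make little IL-4. Try IL-33 plus IL-2 or IL-7, each at 10 ng/mL, for 48 to 72 hours, and read IL-5 and IL-13. T cell recall needs a week or more of priming and about three days of culture with heat-inactivated papain.

Next is cell health, since a harsh digest can leave cells that die overnight. Check viability at plating and the next morning. If it starts below about 80%, shorten the digest to 30 minutes and minimise red cell lysis.

Third, the papain challenge may have failed. Look for eosinophils in any saved lavage or flow data. If they're absent, check dosing and harvest timing, and make fresh papain.

Before using any mice, rerun leftover supernatant undiluted and test your reagents on spare splenocytes if available. Then take one papain mouse and compare medium, Tuesday's stimulus, the IL-33 mix and PMA/ionomycin (50 and 500 ng/mL, five hours), using half a million cells in 200 µL. A PMA response without one to Tuesday's stimulus implicates the stimulus, while no response points to the cells or challenge. Save lavage and freeze a lobe for qPCR so you get a readout either way.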